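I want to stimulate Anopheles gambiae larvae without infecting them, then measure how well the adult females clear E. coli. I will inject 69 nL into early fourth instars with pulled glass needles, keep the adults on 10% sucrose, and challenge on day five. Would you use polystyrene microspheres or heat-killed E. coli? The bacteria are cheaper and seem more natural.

Your options differ in whether the host can destroy them during the long wait before the assay. An irritant that stays can keep defences engaged, while one that is digested may stop mattering, however realistic it was at first.

Here the wait includes metamorphosis. Polystyrene resists digestion, but bacterial remains probably do not, so the cheaper option risks a false verdict that larval stimulation has no adult benefit.

Of the two, take the beads. Expect them to lower adult bacterial loads by about 60%, and expect heat-killed cells to do little more than the needle alone. Persistence is the likely reason, though the evidence is limited. Use 1 µm carboxylate-modified microspheres at 0.2% solids in PBS, with untreated, sterile-injection and heat-killed comparisons.

If you can allow one infected group, make live E. coli your benchmark, at about 34,000 colony-forming units per larva. It protects females about as well as beads, and should be the main treatment for any claim about bacterial exposure. Choose a tetracycline-sensitive strain, challenge with a resistant one, and count on tetracycline.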